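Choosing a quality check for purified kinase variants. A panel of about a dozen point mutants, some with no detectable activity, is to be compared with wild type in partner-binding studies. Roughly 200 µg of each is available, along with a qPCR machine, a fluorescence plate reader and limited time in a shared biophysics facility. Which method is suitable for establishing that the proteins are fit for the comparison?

Use differential scanning fluorimetry (a thermal shift assay) on the qPCR machine. It tests folding without requiring activity, and the whole panel fits on one plate.

Spin the proteins and remeasure their concentrations. Run triplicate 20 µL reactions containing 2 to 5 µM protein and 5x SYPRO Orange in detergent-free binding buffer, heating from 25 to 95 °C at 1 °C per minute. Include wild type and buffer blanks. For a 50 kDa kinase, this uses at most 15 µg per variant.

Look for low starting fluorescence and a transition resembling wild type, ideally within about 3 °C. A drop above 5 °C, high initial fluorescence or no transition warrants a fresh preparation and caution over any lost binding. Add wells with 1 mM ATP and 5 mM magnesium chloride, or a known inhibitor, since stabilization shows that an inactive mutant still binds ligand. Mutants that disrupt nucleotide binding may be folded yet show no shift.

Even a mutant that shifts may bind ATP far more weakly than wild type, which could alter partner binding. This varies between kinases, so check with an ATP titration before blaming a lost interaction on lost activity.

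Melting curves can miss soluble aggregates, so spend the facility time on dynamic light scattering or analytical size exclusion, and check purity by SDS-PAGE. If even wild type melts poorly with dye, use nanoDSF, keeping circular dichroism for ambiguous cases.

Finally, compare phosphorylation by Phos-tag gel or intact mass. Wild type often autophosphorylates during expression while dead mutants do not, which can itself change partner binding.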